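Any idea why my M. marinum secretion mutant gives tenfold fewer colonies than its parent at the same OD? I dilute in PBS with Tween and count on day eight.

My best bet is clumping, since secretion mutants often have altered surfaces and each clump gives only one colony. Compare both strains under the microscope. If the mutant is clumpier, pass mid-log cultures through a 26 or 27 gauge needle ten times, let them settle, and measure OD on the suspension you actually plate.

It may also just grow more slowly, so keep your plates at 30°C and recount on days 14 and 21. Late pinpoint colonies would settle that.

Otherwise, suspect a fragile envelope. Compare PBS with Tween against 7H9 with ADC as diluent, plating immediately, and try agar without malachite green, such as solidified 7H9 with OADC. If the gap persists, check viability with a live/dead stain and set inocula from a separate OD to CFU calibration for each strain.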